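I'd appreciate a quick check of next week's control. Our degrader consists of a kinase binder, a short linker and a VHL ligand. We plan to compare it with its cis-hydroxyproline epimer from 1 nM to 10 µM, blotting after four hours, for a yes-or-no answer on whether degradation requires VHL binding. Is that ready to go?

People often fear that a single high dose will miss degradation through the hook effect, but your broad titration addresses that. Disabling a component and reading only the outcome can also mislead if something else compensates. Yeast without mitochondrial division still retain protein aggregates, for example, because the resulting mitochondrial nets collect them. In degraders recruiting both VHL and CRBN, an epimer can similarly hide VHL's role, probably because higher exposure boosts the remaining arm.

That requires a second ligase arm, and your molecule has none. Extra epimer inside the cell would have no CRBN route to feed. Run the comparison as planned. Kinase loss with the parent, and none with the epimer, would support VHL-dependent degradation.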